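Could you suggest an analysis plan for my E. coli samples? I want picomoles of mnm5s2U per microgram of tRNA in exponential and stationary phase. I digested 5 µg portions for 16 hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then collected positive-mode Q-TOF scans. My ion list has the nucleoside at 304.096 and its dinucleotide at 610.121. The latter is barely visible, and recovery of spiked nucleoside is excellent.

Add m/z 458.1 ±0.2 and search the whole gradient. Your digestion can release mnm5s2U as an unidentified product 154 Da heavier, apparently during dinucleotide cleavage, so both your checks can pass while you undercount. The evidence is limited, so verify any peak through isotopes, modified-base fragments and an enzyme-only blank. Then total all three forms, dividing each area by its own response factor. Treating responses as equal is only semiquantitative. If the product is substantial and lacks calibration, present free mnm5s2U as a minimum or validate another digestion.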